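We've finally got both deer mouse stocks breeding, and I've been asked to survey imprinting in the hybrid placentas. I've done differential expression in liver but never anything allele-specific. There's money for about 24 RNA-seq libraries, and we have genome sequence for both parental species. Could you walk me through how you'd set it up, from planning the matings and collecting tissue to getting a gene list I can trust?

I'd use reciprocal crosses, analysing each direction separately. If these are P. maniculatus and P. polionotus, polionotus mothers produce overgrown, often dying hybrids with disrupted imprinting, so demanding reciprocal agreement would discard interesting genes.

1. Allocate eight libraries per direction, covering both sexes and at least four litters, three per pure species to check mapping, and two to decidua, one per maternal species.
2. Time matings by sperm in vaginal smears. Collect live conceptuses at one stage, around day 13 to 16, earlier if losses are heavy.
3. Trim off decidua, snap-freeze, and bank spare placentas plus parental and fetal DNA. Embed a few untrimmed.
4. Sequence stranded, paired-end 150 libraries with UMIs, at 40 to 50 million pairs each.
5. Confirm diagnostic SNPs in your parents, since stocks are outbred. Align using STAR with WASP filtering to limit reference bias, and count each fragment once per gene.
6. Fit a beta-binomial model accounting for litter, starting with 20 informative reads per sample, 5% FDR and 70% bias. Imprinting follows parental sex, whereas cis effects follow species. Bias in only one direction suggests disrupted imprinting.
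7. Check known genes such as H19 and Peg3, then pyrosequence candidates in independent placentas.

Distrust maternal calls for genes abundant in decidua or blood, as contamination is the main source of false positives. That filter can miss genes from maternal cells bordering invasive trophoblast, which cling to the placenta but are diluted in bulk decidua. Check novel autosomal maternal candidates by in situ hybridisation, and list them as unresolved until purified or cultured trophoblast shows the bias.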